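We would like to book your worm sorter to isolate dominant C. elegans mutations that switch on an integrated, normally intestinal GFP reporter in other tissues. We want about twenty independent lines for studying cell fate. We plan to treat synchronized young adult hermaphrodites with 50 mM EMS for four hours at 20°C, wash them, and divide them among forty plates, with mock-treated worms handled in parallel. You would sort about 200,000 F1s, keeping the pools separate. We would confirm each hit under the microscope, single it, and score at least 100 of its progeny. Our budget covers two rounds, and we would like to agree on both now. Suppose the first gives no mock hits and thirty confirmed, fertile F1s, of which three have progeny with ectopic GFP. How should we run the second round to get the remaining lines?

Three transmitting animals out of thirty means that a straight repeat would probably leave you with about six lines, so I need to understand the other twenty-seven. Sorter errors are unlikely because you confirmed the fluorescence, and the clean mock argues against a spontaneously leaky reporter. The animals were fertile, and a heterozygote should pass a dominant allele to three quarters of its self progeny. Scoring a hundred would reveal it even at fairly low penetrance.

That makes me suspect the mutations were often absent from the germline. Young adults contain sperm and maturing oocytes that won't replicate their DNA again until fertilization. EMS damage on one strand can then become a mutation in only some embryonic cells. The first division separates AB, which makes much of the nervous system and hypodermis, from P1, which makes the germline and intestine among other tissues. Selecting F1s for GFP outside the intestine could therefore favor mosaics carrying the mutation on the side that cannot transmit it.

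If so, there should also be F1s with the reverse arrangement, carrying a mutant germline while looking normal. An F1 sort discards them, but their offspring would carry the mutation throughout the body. Recovering those would take another generation and bring in recessive mutations you do not want, so I would rather ask how to avoid making mosaics at all. What matters is whether the treated DNA replicates before fertilization. Around L2, the germline is small and has most of its divisions still to come, giving a lesion repeated chances to become a mutation on both strands. An F1 inheriting it would carry it throughout the body. L4 leaves fewer chances, especially for cells about to become sperm. Treating young larvae also avoids exposing embryos, which should reduce any temporary effect of EMS on the reporter.

I would therefore run the second round on synchronized L2 parents, with the same dose, F1 sort and progeny tests. Since one mutant germ cell may now produce several hits, keep the forty pools separate and count one independent line from each positive pool. Mosaicism remains an inference, but if it is the main cause, the transmitting fraction should rise well above one in ten.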